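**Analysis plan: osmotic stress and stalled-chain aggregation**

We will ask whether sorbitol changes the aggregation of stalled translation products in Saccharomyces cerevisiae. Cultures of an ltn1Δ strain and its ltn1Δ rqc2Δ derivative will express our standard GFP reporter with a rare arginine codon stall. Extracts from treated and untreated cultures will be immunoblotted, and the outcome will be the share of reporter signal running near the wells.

We will use the standard reporter unchanged. Reporter design becomes a difficulty when Ltn1 is active, because it marks stalled chains for degradation on their lysines, and removing those lysines allows CAT tailing without guaranteeing visible aggregates. Both of our strains lack LTN1. Ordinary stalling reporters suffice in that background, so neither a lysine-free redesign nor proteasome inhibition is needed.

Lysates will be cleared for five minutes at 1,000 g, since a 16,000 g spin would pellet the aggregates. Samples will be boiled in SDS, and gels transferred right up to the wells. A construct that stops before the stall signal will show the unstalled product.

The untreated ltn1Δ culture serves as the positive control. If it shows no aggregates, we will correct extraction or transfer before analyzing anything. The double mutant will establish that the slow smear depends on Rqc2.

For each independent culture, we will divide the background-corrected signal near the wells by total reporter signal in the lane, and compare that fraction between sorbitol and control conditions.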